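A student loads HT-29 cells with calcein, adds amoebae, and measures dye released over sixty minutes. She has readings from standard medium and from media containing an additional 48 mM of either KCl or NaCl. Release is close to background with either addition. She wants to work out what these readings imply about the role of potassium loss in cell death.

Both treated readings lie near the floor of the assay, where they say little about potency. NaCl can itself inhibit amoebic killing, so each salt needs its own curve:

y = B + (100 − B)/(1 + (c/M)^h)

Here y is percent killing, c is added cation, B is the lower plateau, h is the slope and M is the half-inhibitory concentration, or IC50.

For illustration, take B = 0 and h = 1, with midpoints M for KCl and RM for the control. Their separation is:

D = 100cM(R − 1)/[(c + M)(c + RM)]

As c grows large, D approaches zero whatever R is. A high dose thus erases the evidence for R, the very quantity that expresses selectivity. Differentiating shows that D peaks at c = M√R, the geometric mean of the midpoints.

The procedure follows. To locate each midpoint, she should double KCl, NaCl and choline chloride from about 1.5 to 50 mM added, include zero, and record basal potassium. If potassium determines potency, potassium sulfate at half the molarity should reproduce the KCl curve, so she needs that series too.

Salts go in directly before amoebae, with release read at one hour. Since y must represent parasite killing alone, she subtracts salt-matched spontaneous leakage, rejects doses harmful by themselves, and normalizes to the no-addition wells. She then fits the full equation and reports plateaus and confidence intervals. An R reliably above one for both controls, with agreement between potassium salts, supports selectivity. The geometric mean for KCl and the strongest control sets her follow-up dose.

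Nothing in this algebra identifies which organism responds. That requires host channel silencing or blocker pretreatment with washout, and potassium loss preceding lysis. Thallium flux can test whether controls also inhibit channels. Experimental support covers few systems, so each new cell type or trigger needs fresh curves.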